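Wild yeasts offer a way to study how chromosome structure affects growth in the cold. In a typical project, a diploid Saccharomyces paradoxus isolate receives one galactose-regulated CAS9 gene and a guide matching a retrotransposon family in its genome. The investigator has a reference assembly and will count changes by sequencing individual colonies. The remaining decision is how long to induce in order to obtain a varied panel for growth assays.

Most people first try several days of induction, expecting changes to pile up. However, the rare survivors have usually lost CAS9, probably as a result of cutting, and retain only the few alterations acquired up to then. Use a pulse of two to four hours followed by glucose. Either regimen gives roughly three alterations per clone, excluding aneuploidy, but prolonged exposure needs about a thousand times more cells. Retain clones without CAS9, recording that loss separately. These estimates may not transfer between species, so first sequence a small batch from each regimen.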